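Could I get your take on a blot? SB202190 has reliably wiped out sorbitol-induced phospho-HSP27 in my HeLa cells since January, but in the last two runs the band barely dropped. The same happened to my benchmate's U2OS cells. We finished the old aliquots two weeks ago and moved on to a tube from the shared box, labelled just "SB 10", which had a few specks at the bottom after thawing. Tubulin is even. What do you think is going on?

The new tube is almost certainly the problem, since two cell lines failed after the same switch. I'd stop using it and make fresh SB202190 at 10 mM in dry DMSO.

There are three likely explanations:

- The compound has precipitated, which fits the specks. DMSO absorbs water with repeated opening, leaving less drug in solution. Warming to 37°C and vortexing may clear it, but won't verify what it is.
- The concentration isn't what you assumed. The "10" could mean a 10 µM working solution, which would do nothing after your usual dilution.
- It is a different compound. SB431542, for example, is commonly kept at 10 mM and wouldn't block this response well, whereas SB203580 should have worked.

To confirm, run four HeLa lanes: untreated, sorbitol with DMSO, sorbitol with the suspect tube, and sorbitol with fresh stock. Use your usual conditions, or 10 µM for an hour beforehand, and keep the inhibitor present during the sorbitol. If fresh stock wipes out the band, you're done. If it also fails, check the dilution arithmetic and try another lot of powder.

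Freeze the new stock in single-use aliquots labelled with the full name, concentration and date. Both your runs and your benchmate's will need repeating, and anyone else using that box should be warned.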